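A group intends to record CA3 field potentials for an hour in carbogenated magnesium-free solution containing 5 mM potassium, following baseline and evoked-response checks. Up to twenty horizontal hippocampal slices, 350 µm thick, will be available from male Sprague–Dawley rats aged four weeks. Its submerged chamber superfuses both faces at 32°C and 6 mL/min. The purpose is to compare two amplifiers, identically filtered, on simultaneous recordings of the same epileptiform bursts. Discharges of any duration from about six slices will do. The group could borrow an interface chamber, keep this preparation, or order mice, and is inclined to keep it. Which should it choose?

Each amplifier will report the extracellular voltage produced by synchronous currents in CA3, along with its own noise and distortion. You want differences between the traces to tell you about the amplifiers. That requires a shared biological signal and matched bandwidth, which simultaneous recording and identical filtering provide. Variation between slices, or drift in burst shape during the hour, reaches both instruments together. What remains assumed is simply that this preparation will produce enough bursts to compare.

The strongest reason to doubt that would be oxygen supply. Submerged slices can sustain network activity poorly when slow flow reaches only one face, which is the usual argument for an interface chamber. Yours, however, are 350 µm thick and receive carbogenated solution on both faces at 6 mL/min, at a moderate 32°C. Those conditions address that weakness directly, and the fast exchange also helps wash out magnesium.

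Then there is the question of whether the tissue is excitable and connected enough. Removing magnesium relieves the block of NMDA receptors, 5 mM potassium adds some depolarization, and CA3 has the recurrent excitatory connections to turn both into population bursts. Horizontal slices from four-week-old rats generally preserve that circuitry well, so nothing here calls for mice. Your baseline and evoked-response checks will already expose damaged slices or poor electrode placement.

Long, seizure-like events would be less certain, since they depend more on preserved entorhinal connections and recording conditions, and can give way to shorter discharges over time. But you accept discharges of any duration, and brief interictal-like bursts contain both fast spikes and slower waves on which to compare the instruments. Some slices may stay quiet, yet six out of twenty requires only a thirty percent yield, comfortably below what I would expect under these conditions.

Borrowing a chamber or changing species would cost setup time without supplying anything the comparison lacks. Keep the rat slices and your submerged chamber, and record as planned.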